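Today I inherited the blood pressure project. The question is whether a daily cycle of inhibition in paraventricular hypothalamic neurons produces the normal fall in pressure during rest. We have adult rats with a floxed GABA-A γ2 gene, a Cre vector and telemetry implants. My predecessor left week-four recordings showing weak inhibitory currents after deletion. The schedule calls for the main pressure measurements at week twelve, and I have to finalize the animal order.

The natural first move is to accept those recordings and treat the week-twelve rats as having overactive neurons. But in mice, adult γ2 deletion here can look clean at four weeks and kill the cells by eight to twelve. I could end up describing a lesion.

First, I will list cell loss as a predicted mechanism. Lesions of this nucleus cause obesity, so weight gain would be a warning, and it could itself affect pressure. Healthy developmental knockouts would not reassure me, since they may compensate.

Second, and most important for the order, I need extra rats for histology at four, eight and twelve weeks. I will stain for cleaved caspase-3 and count neurons without relying on the viral reporter, because recordings reveal only survivors. Wild types given Cre will show any vector toxicity.

Third, I will start telemetry before injection and compare when pressure changes with when degeneration begins. Wherever cells have died, I cannot specifically blame signaling.

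Fourth, the rhythm question needs inhibition that remains present but stops cycling. I must obtain or build a Cre-activated constitutive γ2 allele, combine it with the floxed one, and inject adults. A developmental swap could hide the effect.

Fifth, I will check that the replacement gives near-normal, constant protein at four times of day, inhibitory currents with no day–night difference, and intact neurons at the endpoint.

Sixth, I will distinguish responsiveness from average activity using Kir2.1 to clamp cells low and NaChBac to clamp them high. Each group needs survival checks, plus c-Fos after fasting and after two hours of refeeding to see whether the cells still respond.

I should not assume death either. The evidence is mostly qualitative, excitotoxicity is only inferred, and chronic excitation sometimes spares neurons. My sections will have to establish the time course in rats.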